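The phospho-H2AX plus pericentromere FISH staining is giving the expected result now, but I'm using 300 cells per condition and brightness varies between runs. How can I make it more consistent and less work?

I'd keep the staining chemistry as it is, run it in larger batches with a shared reference sample, and automate the scoring. Some brightness variation between runs is normal and matters little for counts or overlap, provided the foci stay well above background.

1. Make a reference batch. Fix many untreated and damaged coverslips together (for example, 30 minutes after 1 to 2 Gy) and include a pair in each run. This separates staining drift from biology, but check that the signal holds up in storage.
2. Process all conditions of a replicate together. Use master mixes, single-use aliquots and one lot each of antibody and probe. Multiwell slides reduce the handling.
3. Control the sensitive steps. Time fixation and denaturation exactly, and measure the actual temperature of the block and washes. If you stain before FISH, post-fix the antibodies in 2 to 4% formaldehyde for 10 minutes.
4. Save the acquisition settings. Keep exposure, illumination and z spacing constant, avoid saturation, and choose fields on DAPI at a consistent time after mounting.
5. Score with a CellProfiler or Fiji pipeline. Segment nuclei and pericentromeres, then detect γH2AX relative to local background. Check it against about 50 hand-scored nuclei before locking the settings. For intensity, the ratio of pericentromeric to remaining nuclear signal cancels much of the variation between runs.
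6. Test whether you need 300 cells. Subsample your existing data at 50, 100 and 150 cells and see where the estimate settles. About 100 per condition in three independent experiments is often enough for a clear effect, although rare events need more.

If brightness still wanders, compare the channels in your reference. Variation in γH2AX alone points to the antibody or post-fixation, and in FISH alone to denaturation or washes. If everything shifts, including DAPI, check the light source and mountant. Run the streamlined version beside your current method once before switching.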